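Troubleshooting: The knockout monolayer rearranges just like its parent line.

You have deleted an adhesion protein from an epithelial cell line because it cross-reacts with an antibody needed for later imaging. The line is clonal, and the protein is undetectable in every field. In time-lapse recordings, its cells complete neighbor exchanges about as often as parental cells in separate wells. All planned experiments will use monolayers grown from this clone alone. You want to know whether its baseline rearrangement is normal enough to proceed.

The likely explanation is that the line does rearrange normally.

A normal knockout needs further investigation when it is used to claim that an adhesion protein has no influence on neighbor exchange. Junctions compete, and loss from all cells can leave their relative adhesion intact even though loss from a few would cause failures. Testing that claim takes mosaics, analyzed by the positions of the mutant cells within and around each cluster.

Here, every monolayer will consist of the one clone. No cell will ever meet a neighbor that has the protein, so your recordings already represent the condition you will use. Mixed cultures would not affect the decision. Proceed with routine validation.

1. Decide how large a departure from the parental line your experiments can tolerate.
2. Plate the two lines separately on the same substrate, and image them at matched density and time after confluence. Crowding alone can slow rearrangement.
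3. Record both with the same frame interval and duration, repeating on independent culture days.
4. With the file names concealed, select four-cell clusters by a fixed rule. At the end of a set observation period, note whether each has retained its original contact, paused at a four-way vertex, finished the exchange, or sorted abnormally.
5. Divide completed exchanges by clusters followed in each culture. Estimate the difference between the lines and its uncertainty, using independent cultures as replicates.
6. Accept the line if the confidence interval falls within your tolerance. If the interval is too wide to tell, add cultures.

Once the line passes, record that "monolayers of this knockout clone complete neighbor exchanges at a frequency comparable to the parental line under our culture conditions," and begin the imaging work.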